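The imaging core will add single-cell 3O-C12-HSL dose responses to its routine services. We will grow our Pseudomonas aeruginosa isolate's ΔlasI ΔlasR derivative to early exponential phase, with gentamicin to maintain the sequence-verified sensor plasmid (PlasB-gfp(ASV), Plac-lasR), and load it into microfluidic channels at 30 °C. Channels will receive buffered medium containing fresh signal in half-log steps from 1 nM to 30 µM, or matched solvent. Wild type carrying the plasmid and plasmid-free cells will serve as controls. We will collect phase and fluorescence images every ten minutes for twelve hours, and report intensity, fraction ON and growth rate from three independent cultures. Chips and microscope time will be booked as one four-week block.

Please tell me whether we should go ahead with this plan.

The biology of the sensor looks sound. Still, could the controls all behave while the test strain detects nothing? They could, because the wild type has its own lasR, whereas the double mutant must get all its receptor from the plasmid's lac promoter.

One would expect that promoter to work without LacI, and only trying it has shown otherwise. A lasR-deleted host with this kind of plasmid can give no detectable fluorescence even at high doses, possibly because Plac is too weak there. That rests on little evidence and other labs' results are mixed, so it is a risk to check locally. If it applies here, the whole dose series would be blank.

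I would base the service on a ΔlasI derivative that keeps chromosomal lasR, which still makes no signal of its own. Before reserving the four weeks, grow both hosts with the reporter in tubes, give each solvent or 1 µM signal, and read fluorescence about six hours later. Go ahead only with a host that clearly lights up.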